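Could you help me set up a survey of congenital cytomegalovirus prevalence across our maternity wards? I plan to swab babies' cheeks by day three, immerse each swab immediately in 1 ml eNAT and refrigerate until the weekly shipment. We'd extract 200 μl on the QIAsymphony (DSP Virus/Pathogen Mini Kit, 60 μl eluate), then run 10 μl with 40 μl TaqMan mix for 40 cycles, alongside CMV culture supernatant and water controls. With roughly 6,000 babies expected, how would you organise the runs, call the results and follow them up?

At a rough prevalence of 0.3 to 0.7%, 6,000 babies should include 20 to 40 congenital infections. Each reaction receives one thirtieth of the swab's contents. Assuming 40 μl of saliva at roughly 100,000 to 100 million IU/ml, an infected baby contributes about 100 to 100,000 IU per reaction, against a detection limit of perhaps 10.

Guanidine from eNAT or salivary inhibitors could suppress amplification. However, the extraction itself uses guanidine and is designed to wash it out, and eluate makes up only a fifth of the reaction. A typical infection would need a hundredfold or greater suppression to disappear, which is unlikely. An internal control added before extraction will identify occasional failures.

Breast milk can contribute maternal CMV DNA. For illustration, 10 μl of residual milk at 10,000 IU/ml gives about 3 IU per reaction. That is far below a typical infection but sometimes detectable, and weak positives in just 0.2% of babies would add 12 apparent cases. Swabbing at least an hour after feeding and confirming positives deals with this.

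The workflow should therefore work well. Over a year, it means about 115 swabs weekly, or five to six extraction batches of up to 24 and two PCR plates, including extracted negatives and diluted positive controls. Call a sample negative only if its internal control passes, and re-extract invalid or positive samples from the remaining medium. Treat any convincing CMV curve as a screening positive, expecting strong signals to confirm and many late ones not to. Obtain urine for PCR before 21 days of age. Since shipment may fall on day ten, report within three or four days of receipt and recall immediately. Calculate prevalence from confirmed cases among validly screened babies, reporting unresolved positives separately. Confirmed infants need prompt examination, blood counts, liver tests, hearing and eye assessment and cranial imaging, allowing a treatment decision within the first month, followed by continued hearing surveillance.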